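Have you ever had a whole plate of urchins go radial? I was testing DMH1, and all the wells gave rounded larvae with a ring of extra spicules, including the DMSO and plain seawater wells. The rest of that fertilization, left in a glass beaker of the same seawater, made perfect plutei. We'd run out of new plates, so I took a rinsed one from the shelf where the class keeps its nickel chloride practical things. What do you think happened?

The likeliest explanation is nickel left on that plate. Nickel chloride is a classic radializing agent in urchins: it expands oral ectoderm around the embryo, so the skeletogenic cells make a ring of spicules instead of two. Your affected seawater wells show that DMH1 and DMSO weren't needed for the effect, and the beaker clears the gametes and water. A rinse can easily leave residue, which matters in a small well.

You can't conclude anything about DMH1 from this run, especially as BMP inhibition can also radialize larvae. Repeat it in new plates, or in glass dishes that have never been used for the practical. Make fresh working dilutions, match the DMSO at 0.1% or less, and keep a beaker control again. Keep the embryos sparse and all the dishes at the same temperature.

If you want confirmation, put some of the next fertilization in plain seawater in the suspect plate, alongside a clean one at the same density. You should know by late gastrula, when affected embryos show several triradiate rudiments around the archenteron. A normal result wouldn't entirely clear the plate, because the first run may have leached out most of the residue.

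Afterwards, discard it with the nickel waste and label the class shelf so nobody else borrows from it for live embryos.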